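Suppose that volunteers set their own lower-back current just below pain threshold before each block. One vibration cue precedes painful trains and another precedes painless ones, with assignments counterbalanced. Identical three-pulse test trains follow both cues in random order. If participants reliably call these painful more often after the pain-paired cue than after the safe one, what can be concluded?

One vibration might be inherently more unpleasant, but counterbalancing deals with that. The design also carries a level chosen under personal control into trials where control is lost. Such stimuli tend to hurt more, probably in part because they are imposed and unpredictable. A self-set current can make most test trains painful despite a subthreshold target, fewer pulses and repeated calibration.

That shift misleads when a pain rate is compared with an assumed baseline, such as 50%. Here, however, each person's two cues share the same current, train and blocks. A calibration error common to both could compress their difference, but could not create it.

The usual reading therefore stands. Subtract each participant's safe-cue proportion from their pain-cue proportion, report the mean difference with its confidence interval, and conclude that conditioning changed pain reports. This conclusion needs no calibration correction.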